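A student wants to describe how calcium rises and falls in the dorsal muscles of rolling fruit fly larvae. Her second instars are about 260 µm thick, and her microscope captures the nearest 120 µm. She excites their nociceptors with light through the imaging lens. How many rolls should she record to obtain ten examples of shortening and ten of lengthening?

Start with the movement. A contraction wave circles the body, shortening muscles as they enter the C-bend and releasing them as they emerge. A section through half the animal therefore captures one phase.

Let p be the probability of seeing contraction. Then N rolls supply, on average, Np contracting views and N(1 − p) relaxing views. Obtaining k of each requires roughly

N = k / min(p, 1 − p).

Symmetry suggests p = 0.5 and N = 20. However, the stimulus breaks that symmetry. Larvae roll toward nociceptive input, and the light probably excites the nearest nociceptors most strongly. Because the same lens stimulates and observes, the visible muscles are usually heading into the bend, making p about 0.8. This holds even when clockwise and counterclockwise rolls are equally frequent.

Thus N is about 10/0.2 = 50, and 60 is a sensible budget. Since p is only loosely established, she should update it from her own counts and analyze each phase separately.

Alternatively, she can activate the downstream Goro command neurons, which can yield both views, and estimate p afresh.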